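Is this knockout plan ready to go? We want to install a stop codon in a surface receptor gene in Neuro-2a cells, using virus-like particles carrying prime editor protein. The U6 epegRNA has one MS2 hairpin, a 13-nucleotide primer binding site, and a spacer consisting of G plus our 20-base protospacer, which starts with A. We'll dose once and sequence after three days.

Best answer: Your spacer carries something meant to help its production, and you're delivering it as a single brief dose. Cells that keep making a molecule can often make up for a slight defect in it. With a fixed allowance, the defect comes straight out of the yield.

Here the guide already tends to be limiting, and the overhanging G, there for U6 transcription, probably weakens its loading into the editor. You could get far fewer knockouts and blame the site.

In particles, that G costs roughly three- to fivefold at some targets, though few have been examined. So change the spacer before running. Use the native 20-mer starting with A, and ideally build another with G replacing that A. Confirm that your cloning overhang adds no G back. Prepare both alongside your present design, compare them at matched, subsaturating particle doses, and keep the best.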